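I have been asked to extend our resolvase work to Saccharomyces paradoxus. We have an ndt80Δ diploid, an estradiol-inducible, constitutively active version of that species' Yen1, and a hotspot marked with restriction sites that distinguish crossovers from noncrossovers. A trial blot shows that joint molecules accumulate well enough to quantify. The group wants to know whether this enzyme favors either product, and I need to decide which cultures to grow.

My first thought is to compare cultures with and without estradiol. But arrested S. cerevisiae keeps breaking its DNA, and I should expect its relative to do likewise. Yen1 would probably cut young intermediates that become noncrossovers in the control. I would subtract noncrossovers that never formed by that route in the induced flask, creating a false crossover preference.

I therefore need to stop breakage after junctions accumulate. I will build Rec104-FRB into an anchor-away background, add 1 µg/mL rapamycin when Zip1 staining shows 80–85% of cells fully synapsed, and wait before adding estradiol.

That dose and the usual one-hour wait come from S. cerevisiae and may not transfer. My pilot must show breaks approaching background, with junctions, crossovers and noncrossovers all leveling off under rapamycin alone. A vehicle culture will show whether noncrossovers otherwise keep rising here.

Once the background is flat, I will sample, induce and follow junction loss. Crossovers gained divided by noncrossovers gained within that flask gives my answer, with about one meaning no strong preference at this hotspot.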